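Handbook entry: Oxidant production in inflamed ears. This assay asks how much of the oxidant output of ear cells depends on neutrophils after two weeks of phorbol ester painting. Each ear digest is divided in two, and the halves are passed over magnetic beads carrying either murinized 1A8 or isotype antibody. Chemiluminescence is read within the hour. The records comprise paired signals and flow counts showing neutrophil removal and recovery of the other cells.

These paired signals come from one harvested cell pool. Repeated murinized 1A8 injections can raise monocytes in living mice, requiring another regimen, but here antibody first meets cells in a tube, where no more can arrive. Proceed normally.

1. Confirm neutrophil removal without Ly6G staining, because bound antibody masks it.
2. Confirm recovery of other cells, because beads can trap bystanders.
3. Assay equal fractions of the original digest, because equalizing cell numbers enriches the survivors.
4. Report the paired decrease as neutrophil-dependent signal, because the halves otherwise match.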